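A modeller would naturally assume that a drug-pocket score cutoff from soluble proteins also suits membrane receptors. Yet it rejects many real regulatory pockets, probably because other sites draw away the simulated probes that make up the score.

My other reading concerned mammary cells grown singly in gel. Counting visible organoids misses progenitors with small clones, which emerge when apparently empty wells are replated. In both fields, falling below a bar gets mistaken for absence.

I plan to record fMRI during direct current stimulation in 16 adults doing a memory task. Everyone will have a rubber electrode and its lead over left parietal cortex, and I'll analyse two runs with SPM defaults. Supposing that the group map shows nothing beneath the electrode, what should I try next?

My pipeline also has a bar, which would exclude weak cases however real. SPM demands 80% of global mean intensity, so darkened cortex would be my low-scoring pocket or invisible clone, and I could wrongly declare it unresponsive.

EEG equipment, probably its cables, can darken cortex enough to leave it untested. For stimulation hardware that is only a suspicion, so I'll overlay every mask on the anatomy and inspect the mean images. If excluded cortex retains signal, I'll lower the intensity threshold, supply an explicit brain mask and refit, which should restore coverage. Rescaling to the group average wouldn't fix darkening shared by everyone. Without usable signal, I'll report the region as not assessable.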